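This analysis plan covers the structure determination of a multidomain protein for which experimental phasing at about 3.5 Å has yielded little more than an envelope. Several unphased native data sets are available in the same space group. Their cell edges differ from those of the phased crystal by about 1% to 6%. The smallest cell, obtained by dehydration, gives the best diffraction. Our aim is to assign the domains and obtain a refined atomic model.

We will average first with a crystal of similar cell, even if its resolution and Rmerge are worse. Averaging requires matching density and a nearly correct starting operator. A 6% contraction of every edge removes about 17% of the volume and can move domains in ways that one rigid operator cannot describe.

1. We will rank partners by cell difference from the phased crystal. A difference of 1–2% can suffice, whereas a truly isomorphous partner adds little.

2. We will judge quality by I/σ and Rpim ≈ Rmerge/√(multiplicity − 1), because Rmerge rises with multiplicity.

3. We will apply density modification to the experimental map, place tentative helices and build a mask around them.

4. We will run cross-crystal averaging in DMMULTI, with consistent indexing and only amplitudes and sigmas for the partner. The molecule will start in the same orientation and position relative to the symmetry axes, and this operator will be refined.

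5. We will look for improved connectivity and new secondary structure, assign domains and dock homologues roughly. Side chains are unlikely, and one domain may remain poor.

6. We will cut out each domain's averaged density as a separate molecular-replacement model for the dehydrated crystal, avoiding the errors of crude coordinates. If a domain searches poorly, we will suspect an internal hinge.

7. We will check borderline hits geometrically, since a top hit with a Z-score near 6 can be right if it adjoins a confidently placed domain. We will calculate phases from the combined solutions, build fully only if the domains become interpretable, and confirm with Rfree.

This order rests on one structure in which hinge motion was suspected but unproven, so the percentages are only guides. We will check it by comparing the maps before and after averaging, and will include distant cells once each domain has a reliable mask and operator.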